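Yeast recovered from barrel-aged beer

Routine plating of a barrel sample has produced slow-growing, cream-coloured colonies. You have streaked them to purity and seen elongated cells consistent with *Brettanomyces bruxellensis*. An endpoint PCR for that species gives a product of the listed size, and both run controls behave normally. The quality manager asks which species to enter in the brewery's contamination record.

A band shows that primers found sites to bind, and related species may share those sites. For example, the Df/Dr test for the plant fungus *Verticillium dahliae* can also amplify *Gibellulopsis nigrescens*, which resembles it and shares its hosts. Whether your assay has a similar weakness is unknown until you challenge it with relatives such as *B. anomalus*. Enter the name as provisional. Amplify ITS using ITS1/ITS4, sequence it and place it in a tree with type-strain *Brettanomyces* sequences. If a clean read contradicts the band, follow the read.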